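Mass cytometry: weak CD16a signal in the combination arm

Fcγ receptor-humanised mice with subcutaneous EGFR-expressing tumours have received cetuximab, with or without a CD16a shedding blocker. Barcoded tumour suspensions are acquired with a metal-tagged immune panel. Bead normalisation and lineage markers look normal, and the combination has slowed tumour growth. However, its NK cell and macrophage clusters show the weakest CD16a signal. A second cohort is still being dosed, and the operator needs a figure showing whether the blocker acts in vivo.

Likely cause: This pattern can occur with a working blocker. Mass cytometry, like fluorescence cytometry, reports the surface receptor left after synthesis, internalisation and cleavage. Receptor engagement and cytokines such as TGF-β may depress it within tumours even when cleavage is blocked, although that explanation is unproven.

Remedy: Make blood NK cells the primary readout. Acquiring more tumour events will not resolve the ambiguity.

1. Include isotype, cetuximab and combination arms, ideally with a blocker-only arm, using about 7–10 mice each. A suitable schedule is 0.1 mg of each antibody on days 5 and 6 after inoculation, then weekly.
2. Verify that the metal-tagged anti-human CD16 clone binds in the presence of the blocker.
3. Draw anticoagulated blood on day 21, lyse the red cells and stain promptly in the cold.
4. Select live CD45⁺CD3⁻NK1.1⁺ single cells and exclude myeloid cells. Leave CD16 out of any gating or clustering that identifies NK cells, or those that have lost it may be missed. Do not substitute monocytes, which may have no loss to prevent.
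5. Set the threshold with a metal-minus-one control and plot 100 × CD16a⁺ NK cells / all NK cells for every mouse.
6. Confirm that cetuximab gives a lower value than isotype. Only then test whether the combination exceeds cetuximab alone, which is the evidence for blockade. Base any acceptance limits on pilot estimates of both differences.

If the answer remains unclear, stimulate NK cells with PMA and check that the blocker both preserves surface CD16a and reduces soluble CD16a. The blocker may itself dim staining slightly, which cells expressing non-cleavable CD16a can reveal.

The contrast between blood and tumour has been characterised in only a narrow setting. Repeat step 6 for every new model or partner antibody, since some partners raise blood NK CD16a on their own.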